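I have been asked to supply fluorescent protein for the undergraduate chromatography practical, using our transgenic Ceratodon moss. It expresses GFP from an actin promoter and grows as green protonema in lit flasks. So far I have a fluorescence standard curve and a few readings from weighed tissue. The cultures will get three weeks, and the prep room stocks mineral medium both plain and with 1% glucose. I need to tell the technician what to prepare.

Glucose sounds like an easy way to get more tissue, but green moss can feed itself. In illuminated Physcomitrella using the actin5 promoter, 1% sugar can take away most of the recombinant protein over a run this long, and glucose offers little growth in return. That knowledge is narrow, and my species and promoter differ. I'll make plain medium my starting point and check.

I need nine equally inoculated flasks: three plain, three with glucose, and three plain with 10 µM 1-naphthaleneacetic acid added early. Auxin needs its own flasks because sugar cannot stand in for it. In Physcomitrella both bring on caulonema while moving product in opposite directions, so I won't choose by microscopy.

I'll measure fresh weight, nitrate and extracted GFP on days 7, 10, 14 and 21. Stopping at the first sample could hide the entire loss.

For each flask, total GFP is GFP per gram times harvested fresh weight. A supplement goes into the class recipe only if it beats plain medium on that total at harvest.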